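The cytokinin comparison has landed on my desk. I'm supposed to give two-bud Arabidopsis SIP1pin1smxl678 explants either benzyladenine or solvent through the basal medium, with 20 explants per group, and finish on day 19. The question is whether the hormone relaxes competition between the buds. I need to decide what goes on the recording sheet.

The obvious move is to take day-19 lengths and divide the longer by the total. But in this line one bud often dominates, then stalls, and the other grows later, so that ratio ends up low despite the dominance. I can't predict what cytokinin will do to that sequence.

My sheet therefore needs both lengths for every day. I'll chart top versus bottom per explant, joining the readings chronologically. If traces hug an axis before veering toward the diagonal, I'll show them beside the ratios and won't take low ratios as relaxed competition.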